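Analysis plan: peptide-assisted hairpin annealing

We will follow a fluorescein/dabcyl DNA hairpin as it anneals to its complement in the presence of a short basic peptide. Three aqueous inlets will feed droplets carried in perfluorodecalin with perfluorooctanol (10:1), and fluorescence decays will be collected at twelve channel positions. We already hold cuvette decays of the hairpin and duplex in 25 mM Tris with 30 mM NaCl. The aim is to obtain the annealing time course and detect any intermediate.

All three inlets will use 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, with the hairpin initially at 1 µM. We will replace the 30 mM references, because low salt can distort decays in these droplets even when cuvette decays are insensitive to salt. That distortion could be misread as annealing.

Before measuring kinetics, we will compare droplet and cuvette decays of hairpin and duplex, with and without peptide. Our approximate tolerances will be 0.03 for amplitude fractions, 10–20% for hairpin lifetimes and 3% for the duplex lifetime. Because support for 150 mM is limited to one system, any mismatch will prompt further salt increases in both formats, followed if necessary by a better-passivating surfactant. We will also confirm peptide binding and check that equilibrated samples read identically along the channel.

Reaction time will equal distance divided by measured droplet speed. We will obtain the product fraction α from F = (1−α)F_start + αF_product, using fixed, normalised references convolved with the instrument response. Transient systematic residuals will prompt an added intermediate with one shared lifetime, cross-checked by stopped flow.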